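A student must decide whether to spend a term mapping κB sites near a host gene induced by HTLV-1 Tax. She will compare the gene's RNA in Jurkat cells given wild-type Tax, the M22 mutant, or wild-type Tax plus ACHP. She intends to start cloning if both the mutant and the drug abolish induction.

**1. Would that outcome justify the cloning?**

It would not do so alone. NF-κB signaling keeps Tax stable, and both conditions leave less Tax protein in Jurkat cells. An NF-κB-independent promoter and nearly normal Tax mRNA offer no protection. Even a gene induced through another pathway could go quiet twice.

**2. What should she measure first?**

Findings vary among laboratories, so she needs her own Tax blots. These should come from the RNA cultures in three independent experiments, with linear signals, loading controls, and confirmed blockade and viability. Readily detectable, steady Tax permits the ordinary interpretation. A reproducible drop reveals depletion, but neither its cause nor its effect on her gene.

**3. If Tax drops, how should she decide?**

She can try lowering the wild-type plasmid dose in untreated cells at constant total DNA, then plotting induction against Tax protein. Similar proportions of cells must express Tax, and the matched level must still induce clearly. Points on the curve could reflect Tax loss alone. Points well under it support an extra NF-κB role, although stress, off-target effects and other M22 defects remain possible. She should prioritize the mapping in that second case.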